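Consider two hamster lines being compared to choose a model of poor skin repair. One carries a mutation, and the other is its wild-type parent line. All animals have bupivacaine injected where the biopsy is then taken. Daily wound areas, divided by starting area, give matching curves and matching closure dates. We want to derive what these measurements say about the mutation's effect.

Let W be the wild-type area under the curve over days 0–5, and W + G the mutant's. Bupivacaine can slow closure for days, adding a and b respectively, without shifting closure dates. The observed gap is therefore G + b − a. Overlap can mean simply that a − b = G.

Isolating G requires omitting the drug. Randomise both lines concurrently to saline or bupivacaine, all with veterinary-approved alternative analgesia. The saline gap estimates G, and subtracting the drug gap estimates a − b. Evidence for masking comes from mice and findings are mixed, so measure both before dismissing the mutation.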